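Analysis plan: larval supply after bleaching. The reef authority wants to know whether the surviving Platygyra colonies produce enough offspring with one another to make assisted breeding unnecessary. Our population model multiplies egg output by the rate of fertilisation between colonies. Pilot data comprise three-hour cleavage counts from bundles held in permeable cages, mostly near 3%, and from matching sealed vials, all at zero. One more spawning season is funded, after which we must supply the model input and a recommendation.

The model input will come from larval parentage. Subtracting vials from cages would credit all cleavage to neighbours, although caged eggs are surrounded by their parent's sperm and may receive no other. The true outcrossing rate could be zero. Negative vials do not settle this, because self-compatibility may vary among colonies and the barrier to selfing appears to weaken as gametes age.

1. We will cage each colony's bundles separately, record spawning nights and times, and take tissue from all donors and nearby gravid colonies.

2. Each cage will have a sealed vial from the same parent, plus washed, sperm-free eggs to test for parthenogenesis.

3. All samples will be staged at three and six hours. First cleavage takes one to two hours, so two-cell embryos at six hours indicate fertilisation at four to five. In samples already isolated from outside sperm, that suggests selfing. The delay has little evidence behind it, and these counts will check it locally.

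4. Embryos will be isolated by the four-cell stage and reared for about 36 hours. Larvae and adults will be genotyped at several hundred filtered SNPs.

5. We will compare CERVUS and COLONY assignments, validated on known crosses, with mothers listed as candidate fathers and allowance for error and unsampled sires.

6. Non-maternal alleles beyond genotyping error will indicate outcrossing. Larvae with only maternal alleles will count as selfed if they retain about half her heterozygous loci, and as clones if they retain nearly all. Sperm-triggered meiotic parthenogenesis will remain hard to exclude.

7. Outcrossed embryo supply will equal egg output × total fertilisation × outcrossed fraction. If none of n larvae is outcrossed, we will model fractions from zero to 3/n, an approximate 95% limit that is optimistic with few mothers.

Should genotyping fail, we will present supply as a ceiling, state that all fertilisation could be selfing, and decline to conclude that assisted breeding is unnecessary.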